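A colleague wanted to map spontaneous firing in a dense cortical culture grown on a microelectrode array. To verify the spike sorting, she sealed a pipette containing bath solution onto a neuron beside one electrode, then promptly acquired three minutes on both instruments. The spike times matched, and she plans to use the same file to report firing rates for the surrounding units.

**Review:** The firing map should be reacquired. Although the surrounding neurons were never touched, the mechanical stimulus of approaching and sealing can send a calcium wave across hundreds of micrometers, leaving those that respond easier to fire for minutes. Bath solution does not prevent this, and an input resistance check would miss it. Start both the array and cell-attached recordings 5 to 10 minutes after the most recent seal or attempt, preferably 10. That interval is approximate, so plot nearby units' rates by minute to confirm that they have settled.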